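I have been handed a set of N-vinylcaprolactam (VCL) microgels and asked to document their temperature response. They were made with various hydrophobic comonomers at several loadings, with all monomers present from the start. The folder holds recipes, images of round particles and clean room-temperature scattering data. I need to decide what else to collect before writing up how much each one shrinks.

My instinct is to picture the faster monomer forming a core and VCL wrapping it, but nothing in this folder proves VCL went in. Short-spacer pyrazole methacrylamides can leave it out almost entirely at around 15 mol%, giving handsome spheres with no thermal response. I will therefore start with high loadings and hydrophobic groups near the backbone. For other chemistries, I can only treat that as a possibility.

I need proton NMR on dialyzed, dried, weighed material in deuterated chloroform with an internal standard. Multiplying standard moles by the comonomer-to-standard ratio of per-proton integrals gives me comonomer moles. I subtract the corresponding mass from the sample mass, in grams, and divide by 139.2 for VCL moles, ignoring crosslinker. Comonomer moles over total moles is the fraction to compare with the recipe.

Sizes at 20 and 50 °C come next. If they agree and poly(VCL) peaks are missing, I will skip the ramp and propose resynthesis. I would favor a long-spacer methacrylate, which avoids enrichment among the pyrazoles. Failing that, giving VCL a three-minute lead should reduce it.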